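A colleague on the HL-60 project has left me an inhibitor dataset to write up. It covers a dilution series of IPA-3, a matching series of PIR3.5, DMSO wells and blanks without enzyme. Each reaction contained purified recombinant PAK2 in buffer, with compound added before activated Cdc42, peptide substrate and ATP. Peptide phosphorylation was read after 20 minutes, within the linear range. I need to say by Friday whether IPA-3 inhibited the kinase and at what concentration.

I should fit the usual inhibition curve and use PIR3.5 as the negative control, just as planned.

The mention of HL-60 made me pause, because PIR3.5 can kill that line much more readily than IPA-3 does. In a viability experiment I would have to validate it for each line, and allow for differences in IPA-3 accumulation with cell type and density. These reactions contain purified enzyme in buffer, however. There are no cells to die or to take up different amounts of drug, so neither concern applies.

For each well, I will calculate percentage activity as 100 × (signal − blank) / (DMSO signal − blank). Then I will plot both compounds against log concentration and fit the IPA-3 response, reporting an IC50 with its uncertainty if the doses span the transition. A falling IPA-3 curve beside a flat PIR3.5 curve would have its normal meaning: the active isomer inhibits PAK2 under these conditions and the control does not. I will record the order of addition, since IPA-3 acts by preventing activation, and send off the summary.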